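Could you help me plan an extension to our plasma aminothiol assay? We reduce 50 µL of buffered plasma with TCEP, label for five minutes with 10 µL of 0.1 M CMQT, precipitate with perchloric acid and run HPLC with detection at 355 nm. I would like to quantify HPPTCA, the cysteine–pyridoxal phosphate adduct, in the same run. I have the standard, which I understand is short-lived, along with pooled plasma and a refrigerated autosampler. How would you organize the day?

Build the day around a five-hour pause after the acid. That is when residual CMQT labels HPPTCA, probably as its ring opens. Moving straight to the cold autosampler would miss much of the signal, even though cysteine would look normal.

Beforehand, follow one preparation with hourly injections and another the next morning. The timing has only single-laboratory support, and this also checks it in separated supernatant.

In the morning, spike your pool at 1–100 µM. Use the stock within four hours, keeping it dark at 4 °C. Reduce and label calibrators and samples as usual, then give each 10 µL of 3 M perchloric acid.

For the next five hours, keep everything at room temperature, still acidic and with the excess CMQT present.

In the afternoon, centrifuge (12,000 × g, ten minutes, 4 °C) and start the queue. The derivative is stable at room temperature for at least 48 hours, so running overnight is fine. Calibrate on peak heights after subtracting the unspiked pool. Never start the calibrators early, because their undersized peaks would inflate later results.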